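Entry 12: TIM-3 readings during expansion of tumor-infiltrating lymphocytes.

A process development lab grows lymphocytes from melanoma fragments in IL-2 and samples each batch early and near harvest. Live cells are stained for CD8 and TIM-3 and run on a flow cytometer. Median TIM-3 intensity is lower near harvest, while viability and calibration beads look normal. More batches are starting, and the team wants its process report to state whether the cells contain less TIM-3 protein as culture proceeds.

The usual approach is to report dimmer staining as lower expression, but antibody applied to intact cells cannot reach internal protein. In healthy donor CD8+ cells expanded in IL-2, surface TIM-3 can fall while the total rises, because late effectors hold much of it inside. That evidence is limited and does not cover tumor-infiltrating cells, so measure both surface and total protein in your batches.

1. At each harvest, save a whole-cell lysate. Stain other cells with a fixable viability dye and anti-CD8, then divide them into surface and total tubes.
2. Give both saturating anti-TIM-3 for 30 minutes on ice, and wash.
3. Fix both in 2% paraformaldehyde for about 15 minutes, wash, and permeabilize, starting with five minutes in 0.1% Triton. Verify that the epitope and fluorophores survive.
4. Block with serum. Add the same conjugate to the total tube for 30 minutes and buffer to the surface tube. Wash twice and acquire.
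5. Process fluorescence-minus-one controls identically. They miss the nonspecific binding that permeabilization adds, so titrate the second stain on TIM-3-negative cells, such as unstimulated Jurkat cells.
6. Subtract matched backgrounds from the medians to obtain surface signal S and total signal T. Report S(late)/S(early) and T(late)/T(early) for every batch.

If both ratios are below one, the protein has declined. If only the surface ratio is below one, reporting a loss of protein would be wrong. A falling S/T suggests a shift inward, although fixation alters binding and makes this only a relative index.

The paired stain needs validation, so immunoblot the lysates, preparing them from purified CD8+ cells if the culture is mixed. Rely on the blot if permeabilized staining fails. Confocal microscopy can confirm location, and qPCR provides support.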